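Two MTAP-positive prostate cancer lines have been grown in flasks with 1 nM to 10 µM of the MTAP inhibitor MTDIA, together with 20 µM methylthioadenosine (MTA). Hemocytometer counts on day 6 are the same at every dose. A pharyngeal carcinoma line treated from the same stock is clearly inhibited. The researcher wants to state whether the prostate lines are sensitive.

Carry the treatment through at least day 12, with MTA present, before classifying either line. The reason follows from how counts arise.

In a simple model, controls grow as N₀exp(kt). Treated cells keep pace for a lag L, after which their growth rate drops by a dose-dependent amount d. Their ratio to controls is 1 during the lag and then becomes:

R = exp[−d(t − L)].

R reaches 0.5 only at t = L + ln(2)/d. With a lag near six days, even an effective nanomolar dose looks inert on day 6, yet can halve the count by day 12. The pharyngeal line has its own L and cannot vouch for others. Increased MTAP may cause the lag, but this is unproven.

To observe R properly, run the doses at 0, 10 and 20 µM MTA, since internally produced MTA leaks away. Replenish medium and compounds every 48 hours, and expand cultures every four days. On days 4, 8 and 12, calculate R against MTA-only flasks, allowing for discarded cells. Continue while the dose giving 0.5 is falling, and call a line unresponsive only if it never departs from controls.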